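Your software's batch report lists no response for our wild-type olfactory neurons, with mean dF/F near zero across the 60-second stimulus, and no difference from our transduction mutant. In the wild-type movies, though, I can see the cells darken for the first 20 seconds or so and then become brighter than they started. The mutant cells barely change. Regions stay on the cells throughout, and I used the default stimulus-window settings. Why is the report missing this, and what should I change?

The likeliest explanation is that averaging across the whole stimulus cancels a response with two phases. For example, 20 seconds at minus 20% followed by 40 seconds at plus 10% averages to zero. A flat mutant also averages to zero, so that measure can't distinguish them.

To confirm this, export the individual dF/F traces and plot them aligned to stimulus onset. If the wild types dip and then rise, change the analysis as follows:

- Take F0 from the 10 seconds or so before onset, after subtracting background.
- Measure separate early and late means, starting with 0 to 20 seconds and 30 to 60 seconds. Add a window after odor removal, since some olfactory neurons respond strongly then.
- Allow negative responses, because a detector that looks only for increases will miss the dip.
- If you need one score, use late minus early mean. Absolute area also works, but it accumulates noise and needs comparison with buffer controls.
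- Apply identical windows to both genotypes, with animals as the replicates. Since you chose the windows after seeing these movies, fix them now and confirm on a fresh batch.

If the batch settings allow only one window, run the report twice or calculate the means from the exported traces. You shouldn't need to record again to recover these responses.

If the exported traces are flat too, check that the baseline precedes the stimulus, the right channel is selected and the background region excludes the cells. Also view the movie with fixed contrast, since automatic scaling can create apparent changes.

Before interpreting the late rise, verify the frame interval and odor timing, ideally with dye in the stimulus line. Neurons such as AWC are inhibited by odor and rebound on removal, so brightening at 20 seconds could mean that delivery ended early. The quiet mutant argues against a simple flow artifact, and buffer-to-buffer switches in wild type will test that directly.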